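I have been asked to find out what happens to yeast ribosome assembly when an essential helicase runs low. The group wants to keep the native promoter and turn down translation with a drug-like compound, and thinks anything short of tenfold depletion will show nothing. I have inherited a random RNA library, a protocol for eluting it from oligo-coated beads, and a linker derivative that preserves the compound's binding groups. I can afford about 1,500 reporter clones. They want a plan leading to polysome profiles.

The profiles will mean little unless the knockdown is deep. With a weak switch, I could wrongly conclude that assembly hardly needs this helicase. So my first job is to get one exceptional regulator.

The inherited protocol is Capture-SELEX, which should give me switches readily. But an RNA has to sit on the oligo before it can be eluted. Anything that uses its docking stretch to build its own fold goes out with the wash, and that might be the very RNA I need. Ligand-coupled resin could hold it. I will divide the library between the two and never mix them.

For capture, I will do about seven rounds with five-minute elutions at 100 µM, stopping after two clear rises in elution. For the column, I will do about ten, preclearing on blank resin, binding, washing with twelve volumes and eluting at 500 µM. After enrichment I will wash more, and counter-select if background retention grows. I must archive each round, especially as dropping the eluting concentration can cost me good switches.

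Subject to those curves, capture rounds five and seven and column rounds six, eight and ten go into the reporter's 5′ UTR. I will presort for untreated expression and assay 100 clones each, scoring reporter over constitutive fluorophore, untreated over treated.

That leaves 1,000 clones, and here is where I could go wrong. The column plates will probably look useless, since nothing selected them for switching. Once capture hits repeat, I will spend the whole remainder on late column pools anyway. By the 3/f rule, that gives me a 95% chance at something present once in about 330. Low read counts will disqualify nothing.

Outliers get retransformation, dose curves and specificity controls. There is little evidence on how often columns supply the winner, so I will also test whether my hits hybridise to the oligo. Then I will vary closing-stem length and stability, insert the best version at the helicase locus, and confirm depletion by western blot before running any gradients.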